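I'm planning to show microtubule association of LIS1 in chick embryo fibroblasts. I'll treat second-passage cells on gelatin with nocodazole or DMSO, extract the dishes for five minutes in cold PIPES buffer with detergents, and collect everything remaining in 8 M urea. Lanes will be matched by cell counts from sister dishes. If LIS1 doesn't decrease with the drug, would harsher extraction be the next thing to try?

Uneven loading is the standard suspect, but you are already matching cell numbers. Look instead at "everything remaining". Whenever an assay lumps several pools together, material can leave the one you care about and still be counted, making that pool look larger than it is. Nanoparticle chemists run into this when warm citric acid eats into iron oxide particles. The dissolved iron still registers in a total iron assay, so they overestimate how much particle they have.

Your urea will dissolve nuclei along with the cytoskeleton. LIS1 arriving on them could offset or outweigh LIS1 lost from microtubules, and you might decide that it never bound microtubules at all. Harsher extraction wouldn't identify the pools, and could remove weak binders that you want to see.

In human cells prepared this way, nocodazole reduces tubulin but increases LIS1, dynein, dynactin and BICD2. The likely reason is recruitment to the nuclear envelope, which stays on the dish. The fractionation evidence comes from only one line, so treat this as something to check in chick cells.

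Leave the buffer alone and first confirm that tubulin falls. Then stain LIS1 on four coverslips: drug and DMSO, each with and without extraction. If relocation is responsible, you should see a drug-enhanced nuclear rim that survives detergent, and dynein will probably rise on the blot as well. In that case, describe the band as net redistribution, and test binding by microtubule co-sedimentation from a lysate cleared of nuclei.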